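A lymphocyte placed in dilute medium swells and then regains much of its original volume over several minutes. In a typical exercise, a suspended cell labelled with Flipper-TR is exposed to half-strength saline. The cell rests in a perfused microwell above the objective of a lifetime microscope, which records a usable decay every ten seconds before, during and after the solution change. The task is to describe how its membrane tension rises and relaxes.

Analyse the live recording directly. Select the membrane in each frame, fit two exponentials, and plot the lifetime of the component with most photons against time, relative to its starting value. Read a rise as consistent with increased tension.

Suspended cells cause difficulty when they recover during transfer or settling. Such samples can be labelled alive and fixed in paraformaldehyde while perturbed, alongside identically fixed osmotic controls. This lymphocyte stays in view throughout, so no recovery goes unobserved. Fixation is unnecessary and would end the time course.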